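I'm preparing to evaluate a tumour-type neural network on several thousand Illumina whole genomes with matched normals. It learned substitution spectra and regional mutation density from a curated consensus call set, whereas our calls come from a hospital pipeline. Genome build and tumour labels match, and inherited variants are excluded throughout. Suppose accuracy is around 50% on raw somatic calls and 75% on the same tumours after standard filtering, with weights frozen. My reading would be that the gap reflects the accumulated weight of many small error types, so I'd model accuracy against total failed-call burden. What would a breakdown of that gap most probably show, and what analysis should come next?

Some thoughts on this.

Raw somatic calls contain many kinds of error, so a gradual loss of accuracy with total failed-call burden seems reasonable. It would hold if those errors acted like diffuse noise. Yet this network reads the shape of a spectrum and of a genomic density profile, both of which should tolerate a fair amount of scattered noise. A single coherent artefact could do much more damage by pushing many tumours in the same direction.

Build mismatch, label mismatch and inherited variants are excluded, and frozen weights on identical tumours place the gap in the removed calls. Which of those have enough structure? Oxidative damage can add many C to A changes and mimic a tobacco-like spectrum, although its severity usually depends on the library batch. Formalin damage would matter only if fixed tissue was used. Recurrent alignment and site-specific sequencing errors need neither condition. They accumulate in the same difficult regions across patients, creating density peaks that a network trained on consensus calls has scarcely seen. Matched normals remove these incompletely because low-level errors are sampled unevenly.

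The breakdown will therefore most probably show one or two filter categories accounting for most of the 25 points, with mistakes converging on a few predicted types and affecting tumours with few true mutations most. That concentration is more likely than not. Recurrent site artefacts, of the sort flagged by a panel of normals or mapping filters, are the leading candidate, though their identity is less certain.

The next analysis should be a paired ablation by filter reason. Add each category back to the filtered calls, and separately remove it from the raw calls, tracking accuracy and the confusion matrix. Treat overlapping flags explicitly, and compare each addition with an equal number of randomly drawn failed calls. Total burden becomes the appropriate model only if categories prove roughly interchangeable per call.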